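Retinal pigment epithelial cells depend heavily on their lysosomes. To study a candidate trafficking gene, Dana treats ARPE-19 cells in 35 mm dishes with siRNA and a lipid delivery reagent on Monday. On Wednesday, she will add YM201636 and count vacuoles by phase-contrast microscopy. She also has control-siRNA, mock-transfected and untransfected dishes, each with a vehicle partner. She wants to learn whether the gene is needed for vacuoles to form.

**1. How should Dana begin on Wednesday, and why?**

She should wash every dish at least three times. Each time, she adds about 2 mL of warm, drug-free complete medium, rocks and aspirates, never letting the cells dry. Only then does she add inhibitor made up in fresh medium. Simply swapping media leaves traces of transfection reagent, which can precipitate YM201636 and make an underdosed knockdown look resistant. She cannot assume that two days of waiting removes the risk.

**2. Would vacuoles prove that the whole dose reached the cells?**

No, they would show only that some drug was active. In HeLa cells, as little as 100 nM causes mild vacuolation in four hours, so substantial loss could go unnoticed. She must work out dose and timing in washed ARPE-19 cells.

**3. How can she judge whether her preparation was adequate?**

The three-wash minimum has not been formally tested. She should compare transfected drug and vehicle dishes for crystals, both after dosing and before counting. Crystals, or weaker vacuolation in mock-transfected than untransfected cells, call for repeating with additional washes before trying a higher concentration.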